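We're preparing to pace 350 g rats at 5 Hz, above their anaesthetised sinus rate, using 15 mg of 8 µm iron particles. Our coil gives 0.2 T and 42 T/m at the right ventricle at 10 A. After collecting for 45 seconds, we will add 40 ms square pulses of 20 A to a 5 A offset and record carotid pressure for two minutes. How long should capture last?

Most people would first ask whether the magnet can gather enough iron from flowing blood, but your field and gradient at the ventricle are adequate for that dose.

I am more concerned that something meant to move on every cycle is under continuous attraction. A hammer resting on a nail does little when you push on it, because its effect comes from arriving at speed. Any stimulus that relies on abrupt deformation can fail in this way while its peak force looks ample.

Excitation by particles is probably of that kind, and your offset would keep them seated against the ventricular wall. Whatever the exact mechanism, expect a stray captured beat or none, right from the start. The iron will be well retained, so if you took the failure for washout or underdosing, you would waste animals on larger injections.

Remove the offset. Loose particles need the field fully off for most of each cycle, and you have to let some escape in exchange. Keep your collection step, then give 20 A for 40 ms and nothing for 160 ms. Check with a current probe that the output really falls to zero, with edges of about 20 ms or less, and use a low-coercivity core. I would not compromise on a smaller offset, as none is known to work. With full release, expect about 4–20 seconds of synchronized pressure beats in most rats before capture fades, probably through washout, and plan your measurements for those opening seconds.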